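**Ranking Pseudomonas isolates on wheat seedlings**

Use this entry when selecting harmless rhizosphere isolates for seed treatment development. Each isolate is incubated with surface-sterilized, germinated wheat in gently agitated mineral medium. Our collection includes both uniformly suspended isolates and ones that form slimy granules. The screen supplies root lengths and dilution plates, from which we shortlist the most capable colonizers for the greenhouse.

Most people would begin by washing the roots until they look clean and plating what remains. That measures firm attachment. An aggregating isolate may keep most of its population in a fragile outer biofilm, so each extra wash can push a strong colonizer down the list. Measure plant-to-plant spread as well.

1. Colonize two groups of at least six similar seedlings per isolate for 48 hours, plus spares. Two groups are needed because counting destroys the root.
2. Give all plants two slow dips in fresh medium, and stop even if granules remain. Attached granules may be part of the population you want to count.
3. Photograph the spares undisturbed and after dipping. This check is essential for Pseudomonas, because the supporting evidence comes from one Bacillus lineage in hydroponics.
4. Harvest the first group to obtain direct counts.
5. Place each intact plant from the second group beside an identifiable sterile seedling in fresh medium. Add no inoculum, so that all bacteria come from the donor. Shake at about 90 rpm for 48 hours, then dip and harvest the recipient.
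6. Measure each root and vortex it for five minutes with glass sand in 1 mL of saline. Inspect the suspension microscopically, because a clump or chain produces just one colony.
7. Plate dilutions. To allow for root size, calculate colony-forming units per millimeter as colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).
8. Rank the mean log values separately for the two assays, and take the leader if they agree. If they conflict and photographs show major losses, give recipients more weight, since direct counts are then minimums. Recipient counts also lose cells to rinsing and reflect donor load, dispersal, attachment and growth together.
9. Compete finalists one-to-one against a shared reference if they can be labeled. Test them in pots, because neither assay is known to predict soil persistence or plant benefit.

Direct counts may suffice if little washes off or firm attachment is your goal.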